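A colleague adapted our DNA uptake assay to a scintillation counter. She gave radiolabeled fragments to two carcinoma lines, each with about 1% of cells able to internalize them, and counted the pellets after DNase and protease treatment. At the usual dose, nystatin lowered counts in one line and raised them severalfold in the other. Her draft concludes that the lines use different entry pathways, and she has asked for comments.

The lines may simply differ in how easily nystatin damages them. A pellet count pools all cells, so slight leakage among the 99% can outweigh complete inhibition in the rest, even after enzyme treatment. The increase leaves the second line's pathway untested.

She should run parallel dose series in both lines with fluorescent DNA and an impermeant dye together. She needs the fraction with confocally confirmed uptake in stripped controls (f), the additional fraction admitting dye (d), and the probe intensity of those cells relative to competent ones (k). Her count ratio should approximate the remaining share of true uptake plus kd/f. For illustration, 3% leakage at equal intensity adds 3.

Counting should be repeated only where that term is well below the reduction she wants to see, using sorted intact cells or other drugs if necessary. Even the first line needs reproducible support from an independent inhibitor. Damage is still an inference and this check is unproven, so she should verify that the excess probe lies in dye-positive cells.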